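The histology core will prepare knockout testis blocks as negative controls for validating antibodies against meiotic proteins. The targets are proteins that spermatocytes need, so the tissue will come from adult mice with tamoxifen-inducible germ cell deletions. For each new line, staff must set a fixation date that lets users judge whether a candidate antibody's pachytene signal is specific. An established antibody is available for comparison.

1. Do not default to a long wait. A negative control must contain pachytene cells that lack the antigen. Following Hnrnpa2b1 deletion by Ddx4-CreERT2, most spermatocytes are negative two days after the last injection, but deficient cells undergo apoptosis. By day 6, late pachytene cells are nearly absent, and most surviving pachytene cells are positive, presumably having escaped deletion. Such a block could make a specific antibody look nonspecific.

2. Fix that line on day 2. For other genes or drivers, where the interval may differ, sample two or three knockouts and tamoxifen-treated controls on days 0, 2, 4 and 6.

3. Stain with the established antibody, SYCP3 and H1t, and stage with peanut agglutinin, because depletion can vary between stages.

4. Record pachytene cells per tubule and the negative fraction at each stage, adding later days if depletion is inadequate. Whole-testis blots cannot separate lost antigen from lost cells.

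5. Issue blocks from the first day on which pachytene cells are both plentiful and predominantly negative.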